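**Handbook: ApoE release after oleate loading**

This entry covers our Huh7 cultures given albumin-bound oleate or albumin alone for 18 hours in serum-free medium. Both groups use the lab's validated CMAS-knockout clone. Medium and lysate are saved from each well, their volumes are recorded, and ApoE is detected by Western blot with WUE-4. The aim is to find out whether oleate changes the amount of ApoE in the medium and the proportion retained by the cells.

Blots with this antibody can mislead when samples differ in sialylation, because sialylated ApoE gives a weaker signal. Such samples need neuraminidase and mock digests before they are compared. This clone, however, lacks CMAS, the enzyme that makes the activated sialic acid used by sialyltransferases. Its ApoE is unsialylated in both compartments, with or without oleate, so quantify it directly.

1. Spin the saved medium to remove debris if this was not done at harvest. Detached cells would otherwise add cellular ApoE to the released pool.
2. Assay total protein in each lysate. This lets you allow for wells that contained different amounts of cell material.
3. Heat measured portions of medium and lysate in reducing SDS sample buffer. Note what fraction of the well goes into each lane, because the two starting volumes differ.
4. Run oleate and control samples on one gel with a dilution series of pooled sample. The series defines the range in which intensity follows amount.
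5. Transfer, inspect a total-protein stain, and probe with WUE-4. The stain exposes uneven transfer that could pass for a treatment effect.
6. Choose an unsaturated exposure, subtract local background, and integrate the ApoE signal. Reload any sample outside the linear range, since its intensity will not scale properly.
7. Divide each signal by the fraction loaded to obtain whole-well values, M for medium and C for cells. The retained proportion is C / (M + C).
8. Divide M by total cell protein, and compare oleate with control across independent cultures. Repeated lanes from one well show only technical variation.
9. Report the result as ApoE accumulated over 18 hours, because the cells can also take up and degrade what they release.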